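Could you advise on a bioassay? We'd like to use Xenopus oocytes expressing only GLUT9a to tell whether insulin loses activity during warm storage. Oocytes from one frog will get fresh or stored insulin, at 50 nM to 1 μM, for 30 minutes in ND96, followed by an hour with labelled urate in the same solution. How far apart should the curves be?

Variation between frogs is the usual concern, but both your curves come from one animal. I'm more interested in your reliance on the cell's own receptor as a detector. A living detector's sensitivity depends on its surroundings, and when sensitivity is low, strong and weak samples read alike.

In oocytes, external K⁺ happens to matter, probably because it dampens insulin signalling. With ND96's 2 mM, expect two nearly flat curves, from which you might wrongly decide that storage makes no difference. Without K⁺, fresh insulin at your top dose can roughly triple uptake.

Keep ND96 for expression, then do both treatment and uptake in 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Include untreated and water-injected oocytes, and check that stimulated uptake stays linear for the hour. Since removing K⁺ can move the baseline too, plot each insulin sample's absolute increment as well as its fold change.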